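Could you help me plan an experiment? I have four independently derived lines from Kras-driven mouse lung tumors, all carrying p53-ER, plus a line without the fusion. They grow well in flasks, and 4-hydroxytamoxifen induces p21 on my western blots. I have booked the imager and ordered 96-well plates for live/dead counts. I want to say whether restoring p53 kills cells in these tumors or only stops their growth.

Make 3D Matrigel cultures your main test of killing, and use the plates as a comparison. Lines like yours can show only arrest on plastic, while in matrix they both arrest and undergo apoptosis, which is closer to the tumor response. Plates alone could therefore give you a misleading "arrest only" answer.

1. Suspend each line in cold Matrigel and medium at 3:2. Start near 5,000 cells per well of a chambered coverslip, adjusting so control colonies stay apart. Set the gel at 37°C, add medium, and seed your monolayers.
2. After about 48 hours, add 100 nM 4-hydroxytamoxifen or vehicle and renew it daily. Include the fusion-free line in both formats to reveal drug toxicity.
3. After 72 hours of treatment, stain with calcein AM and ethidium homodimer. Leave the gels intact so you keep the dead cells. Count through several focal planes and compute dead / (live + dead).
4. Fix duplicate gels for an hour in 2% paraformaldehyde, then an hour in 1% glutaraldehyde. Quench the autofluorescence and inspect the background. Permeabilize, block, and incubate overnight with cleaved caspase-3 antibody, initially at 1:200.
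5. Pulse separate wells with EdU to measure arrest. For flow cytometry, release the colonies in cell recovery solution for 45 minutes at 4°C, then trypsinize.

Judge each treated culture against vehicle in its own format. Call the response apoptosis when the dead fraction and caspase signal both increase, provided death is not limited to the centers of big colonies, where it happens spontaneously. Expect that you may see arrest as well.

Not every lab finds this difference, and its support comes from one mouse model, so let your four lines test it. If only the gels show death, publish both results with the formats labeled. Confirm with TUNEL and Ki67 on tumor sections if you can, remembering that mainly high-grade tumors respond.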